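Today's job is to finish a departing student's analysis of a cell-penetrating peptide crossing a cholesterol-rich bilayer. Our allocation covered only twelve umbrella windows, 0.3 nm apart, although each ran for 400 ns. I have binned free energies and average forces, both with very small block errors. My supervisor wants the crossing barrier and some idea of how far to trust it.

I can bridge the gaps with a Gaussian process, but its noise must be estimated along with its kernel. Those long runs reduced sampling error and left kernel mismatch untouched. If I impose the tiny block variances, the fit may shrink its length scale and lose its ability to connect neighboring windows.

So I give the histogram values one unknown variance and the forces another, adding blockdiag(σf²I, σd²I) to the joint squared-exponential covariance of values and slopes. Length, amplitude, σf and σd all get broad lognormal priors, with room for noise well above the block estimates.

After marginalizing the window offsets to obtain the precision P, I combine the log priors with the leave-one-out score ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ] for observations y. With so few windows, optimizing would probably understate uncertainty, so I will use No-U-Turn sampling and pool both conditional and between-draw covariance around the average profile.

Support for this approach is narrow, so I will look for multiple modes and confirm that dropping windows widens the band. My report must say that the band may still be too tight and that a zero prior mean pulls sparsely sampled barriers down.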